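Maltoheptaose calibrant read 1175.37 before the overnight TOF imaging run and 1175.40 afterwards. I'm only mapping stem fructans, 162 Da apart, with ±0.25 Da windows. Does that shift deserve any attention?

No, that shift is harmless for your maps. It is 0.03 Da, or about 26 ppm, which is ordinary for an overnight TOF run and uses only about an eighth of your margin on that side. The same proportional drift would be about 0.08 Da at m/z 3000, so longer fructans should also stay inside their windows, and there is no chance of confusing neighbours 162 Da apart.

Keep the ±0.25 Da windows and process the data as they are. Note both calibrant readings for your methods, and calibrate as usual before the next run.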